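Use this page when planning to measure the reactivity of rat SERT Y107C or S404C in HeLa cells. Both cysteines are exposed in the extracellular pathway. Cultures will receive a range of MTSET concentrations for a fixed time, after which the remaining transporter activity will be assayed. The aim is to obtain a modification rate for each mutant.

1. Apply MTSET to intact cells, because it reaches these cysteines directly from the medium. Inadequate permeabilization makes inhibition look partial at cytoplasm-facing sites such as Cys277, but no membrane shields these positions.
2. Wash away reagent to stop the reaction, then measure activity.
3. Subtract fluoxetine background and normalize to untreated cells to isolate specific inhibition.
4. Run the parent lacking the cysteine to reveal effects at other sites.
5. Calculate k = ln(2)/(t × IC50), using seconds and molar units, and report these rates without a detergent titration.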